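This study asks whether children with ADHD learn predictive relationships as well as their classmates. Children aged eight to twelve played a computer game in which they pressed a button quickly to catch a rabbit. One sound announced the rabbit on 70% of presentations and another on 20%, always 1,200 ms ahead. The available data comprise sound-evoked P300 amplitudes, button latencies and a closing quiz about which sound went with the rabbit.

Inattentive children may know the sounds but prepare less often, which could reduce the ordinary 70%-minus-20% difference without any learning deficit. Two analyses will therefore precede the group comparison. Both will use successful catches, stratified by game half and by ability to report the rule.

The first will fix speed. Each 20% trial will be paired, without reuse, with that child's nearest 70% trial of similar latency, using limits of 5, 10 and 15 ms. We will average the 70%-minus-20% amplitude differences.

The second will fix the sound. Each child's fastest and slowest thirds of 70% trials will be paired, and fast-minus-slow amplitudes averaged.

Confidence intervals will come from resampling children. We will report latency overlap, residual imbalance and pairs per child.

If only the second analysis reproduces the ordinary difference, P300 will be interpreted as cue use, and conclusions about knowledge will rest on the quiz. A matched difference at every limit will support sensitivity beyond speed. A null result will not exclude a small knowledge signal. Adult evidence is limited and inconsistent, so the analyst must check the pattern in each group.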